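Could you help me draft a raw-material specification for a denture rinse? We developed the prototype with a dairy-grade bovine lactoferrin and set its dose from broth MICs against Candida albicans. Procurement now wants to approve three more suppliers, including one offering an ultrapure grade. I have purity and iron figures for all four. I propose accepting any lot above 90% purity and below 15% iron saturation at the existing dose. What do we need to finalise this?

Your specification needs a fragment profile and a potency test. Two lots could meet both proposed limits and still differ about 16-fold in MIC, with the purest being the weakest. Fragment-rich dairy lactoferrin can greatly outperform intact protein of similar iron-binding capacity, probably because certain fragments are much more antifungal.

1. Characterise all four materials, using the prototype lot as the reference. Load SDS-PAGE lanes with about 2 and 100 μg, since scarce fragments show up only on overloading. Record material near 15, 20–30 and 50–60 kDa, and verify it by MALDI-TOF.
2. Make three preparations per supplier. Keep one as received. Remove iron from another by dialysis against pH 3 citrate and then water, allowing a day for each. Add ferric nitrilotriacetate to the last at two irons per protein, and dialyse it.
3. Determine protein again so that dilution is not scored as poor quality. Obtain iron by ICP-MS and calculate percent saturation as 100 × moles of iron / (2 × moles of lactoferrin).
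4. Measure the twelve MICs together under identical medium and endpoint conditions, going up to about 1,024 μg/ml.
5. Use comparisons within a supplier to judge sensitivity to iron, and comparisons among depleted preparations to judge the sources. Do not reject anyone over a single twofold difference.
6. Require each incoming lot to resemble the reference profile and, as received, to give an MIC within one dilution of the reference on repeat testing.

Keep your iron ceiling, because loading can eliminate a good powder's activity. Just do not let low iron qualify a lot by itself, since stripping intact protein is unlikely to close the gap.

Few products underpin the size of that gap, and fragments have not been proved to cause it. Let the MIC decide acceptance until you have tested size fractions, and confirm the dose in the finished rinse.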